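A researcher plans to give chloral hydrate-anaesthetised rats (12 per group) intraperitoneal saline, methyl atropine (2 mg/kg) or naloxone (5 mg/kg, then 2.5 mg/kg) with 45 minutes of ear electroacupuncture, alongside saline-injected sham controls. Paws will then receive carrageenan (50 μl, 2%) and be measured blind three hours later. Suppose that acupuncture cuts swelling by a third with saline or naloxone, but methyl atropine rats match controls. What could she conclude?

I picture the rat going under, receiving its injection and lying through 45 minutes of stimulation before its paw meets carrageenan. Anaesthesia may cool it and lower its blood pressure, both of which can limit swelling. But the sham rat goes through the same wait, so with matched anaesthesia and warming, that doesn't explain the difference.

With methyl atropine, its heart speeds up and its secretions dry, while its brain is largely spared because the drug is charged. Could that rat simply swell more, hiding an intact acupuncture effect? There is no antagonist-only group to tell me directly. However, getting from two thirds of control swelling back to the full amount requires a 50% increase from the drug alone. Carrageenan already provokes a strong response, driven mainly by amines, kinins and prostaglandins, and I wouldn't expect muscarinic blockade to add that much, or to land so neatly on the control value. Altered pain sensitivity matters little when the readout is swelling.

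I also wonder whether the naloxone rat is still blocked when it counts. Naloxone clears quickly, so much will be gone by the three-hour reading. But the doses are large and include a top-up, which should cover stimulation and the early inflammation, when any opioid trigger would be acting. Only a late opioid contribution might escape.

I think she could reasonably conclude that ear electroacupuncture pretreatment reduces this oedema through a pathway requiring peripheral muscarinic receptors, with no evident need for naloxone-sensitive opioid signalling around the time of stimulation. That should rest on a direct comparison of the stimulated saline and methyl atropine groups. A methyl atropine plus sham group would tighten the case, though I expect it to resemble controls. The result doesn't locate the receptors, establish vagal involvement or say anything about analgesia.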